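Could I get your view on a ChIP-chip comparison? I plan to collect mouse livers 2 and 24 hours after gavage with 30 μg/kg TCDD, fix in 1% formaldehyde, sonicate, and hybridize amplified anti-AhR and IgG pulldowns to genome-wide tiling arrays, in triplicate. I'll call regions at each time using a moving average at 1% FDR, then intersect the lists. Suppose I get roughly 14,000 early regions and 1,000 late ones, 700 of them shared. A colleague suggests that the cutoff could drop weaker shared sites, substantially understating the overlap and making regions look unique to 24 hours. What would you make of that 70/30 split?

I start with what the array measures: DNA recovered by anti-AhR relative to IgG, which reflects crosslinked receptor occupancy plus any background that IgG fails to match. The fall from 14,000 regions to 1,000 suggests much weaker occupancy at 24 hours, as I'd expect when activated AhR is degraded.

Could the cutoff be hiding shared sites? To be falsely labelled late-only, a site must pass in the weak dataset yet fail in the strong one. Some borderline sites will, but raising the overlap from 70% to 85% would take 150 of them, running against the overall decline. The cutoff should mostly work the other way, making sites with faint residual binding look early-only.

If there were no late-favoured binding at all, I'd expect the late list to sit almost entirely inside the early one, with the exceptions just below the early threshold. A calibrated 1% FDR explains only about ten false late calls. Sticky open chromatin or antibody cross-reactivity could also give signal, but a constant artefact should appear at both times, so it is a poor explanation for 300 late-only regions.

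I'd therefore take the split roughly at face value: most late regions were already bound at 2 hours, and a minority are preferentially enriched later. I'd expect relaxing the early cutoff to 5% FDR, while holding the late list fixed, to move the overlap only modestly, and that check would answer your colleague directly. I'd describe the 300 as detected only at 24 hours, which allows for some weak early occupancy.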